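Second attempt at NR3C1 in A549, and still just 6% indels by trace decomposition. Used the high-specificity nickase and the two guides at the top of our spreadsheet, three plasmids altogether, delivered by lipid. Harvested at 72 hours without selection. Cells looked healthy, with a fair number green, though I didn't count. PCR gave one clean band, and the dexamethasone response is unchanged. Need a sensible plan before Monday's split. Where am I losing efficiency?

My best bet is delivery. A cell needs all three plasmids, A549 often transfects only moderately with lipid, and without selection the untransfected cells dilute your edits. Green only confirms uptake of the GFP plasmid. At 6%, you are near the noise of trace decomposition and wouldn't expect a changed dexamethasone response.

Before Monday, check the pair, since the top two spreadsheet entries may not work together. For D10A, they should target opposite strands with PAMs facing outward and nicks ideally 40 to 70 bp apart, though up to about 100 can work. Redesign if they don't. Also confirm that the nickase is D10A, and target a shared coding region downstream of the alternative translation starts in exon 2, such as the DNA-binding domain, so shorter receptor isoforms cannot survive.

The other likely loss is a weak pair, so pick two or three alternatives to test directly with your nickase. Don't exclude guides on nuclease activity or an extra 5' G alone. A guide that cuts poorly with a high-specificity nuclease can still work well in a pair, possibly because it only has to nick one strand.

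On Monday, seed for 70 to 80% confluence at transfection the next day. Compare your current nickase with ordinary D10A, and include the alternative pairs as soon as you have them. At 48 hours, count green cells by flow and sort them, keeping some unsorted. If your vector carries puromycin resistance, you can instead select for two to three days, usually at 1 to 2 µg/mL, with an untransfected control. Genotype around day five.

If enrichment lifts editing substantially, delivery was limiting, and putting both guides on the nickase plasmid will help. If only ordinary D10A works, switch enzymes, and if another pair clearly wins, use it. Once the pool is well edited, check receptor protein and FKBP5 induction before cloning.

If editing stays low, electroporate Cas9 protein with synthetic guides, which avoids cotransfection altogether.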